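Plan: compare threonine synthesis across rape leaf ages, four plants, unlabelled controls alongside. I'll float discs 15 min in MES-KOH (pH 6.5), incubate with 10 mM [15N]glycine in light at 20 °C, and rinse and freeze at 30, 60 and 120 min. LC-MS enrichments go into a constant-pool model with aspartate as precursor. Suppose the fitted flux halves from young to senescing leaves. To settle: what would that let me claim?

The label reaches threonine indirectly. In the light, mitochondrial glycine decarboxylation releases labelled ammonium, which is reassimilated into glutamine and glutamate and passed to aspartate. Threonine then retains aspartate's nitrogen. Senescing leaves may take up or oxidise glycine more slowly, but using measured aspartate enrichment as the model input accounts for this, provided that enrichment is well above natural abundance.

One concern is that 10 mM glycine is a nitrogen load and could break the constant-pool assumption. Glycine, serine and perhaps glutamine may well accumulate. However, the calculation depends on aspartate enrichment and the threonine pool, and does not require every upstream pool to stay fixed. Illuminated leaves already handle a large photorespiratory nitrogen flux, and threonine synthesis is buffered by feedback regulation. As a rough estimate, pool drift of 10–20% would cause an error of similar size, whereas a spurious halving would need a large, age-specific disturbance. That is unlikely within two hours, and it would probably show in the amounts measured across the three time points.

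A second concern is that whole-disc aspartate may differ in enrichment from the plastid aspartate that actually makes threonine. An unlabelled vacuolar store would bias the absolute flux. To erase the age difference, though, the ratio of plastid to bulk enrichment would have to change about twofold with age. Some shift is plausible, so the exact ratio deserves less confidence than its direction.

The result would support the claim that synthesis of threonine from aspartate is roughly half as fast in senescing as in young leaf discs, under these illuminated, glycine-fed conditions. The flux should use each age's measured threonine pool and a stated basis, such as leaf area, since mass per area changes with age. It would not establish the rate in attached leaves, the enzyme responsible, or a fall in total threonine supply, which also includes protein breakdown.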